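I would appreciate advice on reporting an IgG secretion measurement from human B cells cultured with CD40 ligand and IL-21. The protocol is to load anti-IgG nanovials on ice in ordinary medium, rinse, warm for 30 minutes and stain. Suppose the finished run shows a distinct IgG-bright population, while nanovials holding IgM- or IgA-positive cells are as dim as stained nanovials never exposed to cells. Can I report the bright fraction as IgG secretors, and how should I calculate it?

Cells that are positive for IgM or IgA should not secrete IgG, so their nanovials reveal how much IgG signal a non-secretor collects in your tube. They go through the same loading, rinsing and staining as everything else, which makes them the right place to look for trouble.

That trouble does occur with cultured human B cells loaded in bulk. Despite the ice, nanovials with IgM-positive occupants can turn up carrying IgG signal, most likely from antibody adrift in the common liquid. This is why soluble anti-IgG is normally added to the cells before loading and rinsed out before warming.

In the run you describe, however, those internal negatives match stained nanovials that never encountered a cell. False signal from loading would have lifted them above that reference, and they sit level with it. You can read the bright population as IgG secretors.

Calculate the fraction this way.

1. Select single nanovials by scatter, leaving out clumps and free cells.
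2. Keep those that contain a cell, using your normal cell and viability gates. These form the denominator.
3. Display the IgG signal of the IgM- or IgA-positive group, and overlay the stained nanovials that had no contact with cells, acquired at the same settings.
4. Place the IgG boundary above the internal negatives, in the gap below the bright population.
5. Divide the number of cell-containing nanovials above that boundary by the denominator, and multiply by 100.
6. Describe the result as the percentage of loaded cells with detectable IgG secretion during a 30-minute capture. State that loading was done on ice without blocker, and include the overlay so readers can see the clean negatives.

Blocking remains the default when you set up future cultures of this kind, but these data need neither a correction nor a rerun. Report the bright fraction as it stands.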